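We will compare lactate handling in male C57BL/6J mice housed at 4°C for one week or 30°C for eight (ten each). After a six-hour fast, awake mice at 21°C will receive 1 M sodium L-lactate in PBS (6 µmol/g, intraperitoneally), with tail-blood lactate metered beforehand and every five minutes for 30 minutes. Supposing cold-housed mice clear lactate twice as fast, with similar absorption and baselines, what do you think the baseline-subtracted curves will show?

The meter responds to tail-blood lactate from any source, so each curve combines the absorbed dose with any change in the mouse's own production. The injection is strongly hypertonic and could conceivably provoke such production. A 25 g mouse receives 150 µl containing about 300 µosmol, enough to raise body-fluid osmolality by roughly 5% at most, and less as lactate is metabolised. That may cause brief discomfort, but is unlikely to impair perfusion enough to generate much lactate. The dose itself, spread through body water, amounts to roughly 10 mM before clearance. To erase the comparison, the osmotic response would have to add several millimolar preferentially in the cold-housed mice, although both groups receive the same load per gram.

Handling and the move to 21°C could also add lactate, particularly in mice accustomed to 30°C. A contribution of roughly a millimolar is plausible, but is modest beside the injected signal. If clearance were identical, the curves should therefore nearly overlap, with little reason for a large, sustained separation. Equiosmolar saline would measure this background if an exact clearance estimate were needed.

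The cold-housed mice should show the smaller excursion. Both curves should rise by several millimolar and peak at roughly 5 to 15 minutes, with the cold group peaking somewhat lower and earlier and returning towards baseline sooner. Its baseline-subtracted area will be clearly smaller, though probably more than half that of the warm group, because absorption shapes the early readings and stopping at 30 minutes omits more of the slower curve's tail.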